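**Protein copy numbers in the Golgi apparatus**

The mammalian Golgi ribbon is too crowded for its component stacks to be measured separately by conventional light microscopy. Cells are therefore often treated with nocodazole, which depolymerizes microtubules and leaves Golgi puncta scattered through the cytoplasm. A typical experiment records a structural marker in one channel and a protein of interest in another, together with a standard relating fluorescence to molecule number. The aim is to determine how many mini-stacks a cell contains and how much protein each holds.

Dispersal does not necessarily separate every stack. In endothelial cells, about half the puncta appear to be stable dimers. If a fraction f are dimers and all stacks have equal content, the mean per punctum exceeds the mean per stack by a factor of 1 + f. At one half, content comes out 50% too high and counts a third too low. Medians, loose size filters and watershed splitting do not reliably remove the error. Count stacks by length instead.

1. Segment the structural marker, keeping touching pairs together.
2. Record each object's long axis, L, and its background-subtracted integrated intensity in the protein channel. Examine bent objects, since partners often meet at an angle.
3. Establish the single-stack length, l, ideally by electron microscopy. For endothelial cells, start at 0.6 μm. Deconvolve or calibrate against objects of known size, because blur alters apparent length.
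4. Assign each object n = max(1, round(L/l)) stacks. Inspect any above two for crowding or incomplete dispersal.
5. Convert intensity to molecules. Within each cell, the stack count is Σ n, and **molecules per mini-stack = Σ molecules / Σ n**, summed over the same objects.
6. Report the measured dimer fraction, and how far the result moves when l and the threshold are varied.

The answer should agree with an estimate from monomers alone, and dimers should carry about twice the monomer signal. Otherwise, suspect misclassification or differing composition, and report the classes separately. Short, doubly bright objects may be dimers seen end-on.

The figure of one half rests on one cell type and regimen, and other laboratories' results are mixed. Confirm pairing in a subset of your own material by super-resolution or electron microscopy, and do not assume that another dose or duration eliminates it. Whole-cell totals and directly resolved stacks need no correction.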